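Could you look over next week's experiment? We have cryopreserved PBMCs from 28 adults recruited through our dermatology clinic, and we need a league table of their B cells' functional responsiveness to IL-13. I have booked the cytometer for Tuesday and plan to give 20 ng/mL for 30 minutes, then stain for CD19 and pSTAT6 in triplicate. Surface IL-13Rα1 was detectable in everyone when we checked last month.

Ranking by pSTAT6 is customary, but it can flatter donors rich in IL-13Rα1-LOR1a, a shortened receptor that permits phosphorylation while inhibiting later responses. Triplicates cannot remove that bias, and surface staining counts both receptor forms. Book Wednesday too. On Tuesday, isolate untouched B cells and plate each adult's cells with and without your IL-13 dose. At 24 hours, stain for viability, CD19 and CD23. Build the table from the percentage-point gain in CD23-positive live B cells over the parallel untreated well. Run your 30-minute assay on a spare aliquot as a secondary check of signaling.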